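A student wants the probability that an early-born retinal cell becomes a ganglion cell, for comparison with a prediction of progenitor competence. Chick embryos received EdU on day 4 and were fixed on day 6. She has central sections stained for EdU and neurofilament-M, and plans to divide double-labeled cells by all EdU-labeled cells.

Every neuronal class transiently expresses neurofilament-M, so her numerator is G + A + H + B + P: labeled ganglion, amacrine, horizontal, bipolar and photoreceptor cells. Selecting vitreal or migrating cells leaves A and H mixed with G.

Through day 6, Islet1 instead marks approximately G + h + c, where h represents some horizontal cells and c represents cholinergic amacrine cells. Prox1 identifies h, and choline acetyltransferase (ChAT) identifies c. She should therefore restain and calculate:

Ganglion fraction ≈ (EdU⁺ Islet1⁺ Prox1⁻ ChAT⁻ cells) / (all EdU⁺ cells).

Without lineage tracing, this remains an estimate.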